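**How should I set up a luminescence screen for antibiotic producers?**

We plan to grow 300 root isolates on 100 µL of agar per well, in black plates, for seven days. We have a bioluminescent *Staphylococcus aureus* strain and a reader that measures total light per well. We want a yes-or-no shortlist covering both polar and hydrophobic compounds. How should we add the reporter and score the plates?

**Best answer**

Your readout needs the agent to reach virtually every target cell. In such assays, any shielding makes an effective agent look ineffective. Virologists see this with hepatitis E, where a membrane around the particle blocks antibodies, and sera that contain them test negative.

You would build your own shield by adding the reporter in the customary agar overlay. Cells can survive in a bright circle at the wall even over a potent producer, probably because hydrophobic compounds make little headway through the gel. Full signal is 1,000 to 100,000 times background, so a thin circle is enough to keep that isolate off your list.

Add the reporter in broth instead. Subculture it 1:100 in LB at 37°C to an OD600 of 0.4, adjust to 5 × 10^7 CFU/mL, and dilute 1:100 into nutrient broth. Dispense 100 µL per well, including known nonproducers and a hydrophobic-antibiotic producer, and leave some blanks without reporter. Incubate humidified at 30°C, reading at 24 hours and again at 48. Isolates that merely compete can shift the light unpredictably, so shortlist only those that bring it down to background, defined as the blank mean plus four standard deviations or less.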